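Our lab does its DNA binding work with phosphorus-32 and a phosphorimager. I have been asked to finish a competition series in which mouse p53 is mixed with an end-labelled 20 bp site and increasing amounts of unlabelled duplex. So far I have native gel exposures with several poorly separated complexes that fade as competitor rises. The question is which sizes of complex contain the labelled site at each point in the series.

Longer exposures will not put masses on native bands. I need a separation by size in which the label stays with the protein. Gentle glutaraldehyde fixation followed by cold SDS-PAGE offers that: the reagent does little to duplex DNA, yet fixed p53 takes the duplex along. Counts should therefore appear at the tetramer, roughly 260 kDa, and at its multiples.

Each competition mixture gets 15 minutes at 25°C, 20 minutes in 0.025% glutaraldehyde, and SDS buffer without heat. I will run 4–12% gels at 4°C, expose one with its marker positions recorded, and stain a duplicate for protein. Free probe may run off, so the lower buffer goes into radioactive waste.

Retention is known from dye-labelled probes. I would not expect an isotope to change it, but fixed, unfixed and probe-only lanes will check that. Only the first should have counts high in the gel.

Then I can follow each band against specific and nonspecific competitor. I will not fit binding constants, because I do not know what share of bound DNA survives the run.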